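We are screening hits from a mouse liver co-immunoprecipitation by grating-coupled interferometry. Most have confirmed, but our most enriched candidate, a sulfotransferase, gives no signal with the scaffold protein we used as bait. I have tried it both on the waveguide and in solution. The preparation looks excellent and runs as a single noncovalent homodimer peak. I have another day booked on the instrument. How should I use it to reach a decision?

A purified dimer hides its subunit interface whether it is immobilized or flowing. Liver lysate may contain free subunits, so your scaffold could have captured a form that neither run presented. Your instrument reports surface mass, which lets you make that form and verify it.

Amine-couple the sulfotransferase at low density with gentle activation, aiming for one tether per dimer, and record the level. Inject 10 mM glycine for 30–60 seconds, then restore buffer. Begin at pH 3 and go no further toward pH 2 than necessary.

Look for a plateau at half the original level, showing that the untethered subunits have left. Now titrate scaffold from 0.05 to 25 µM. For one site per subunit, the maximum response is the remaining level × scaffold mass / subunit mass.

Retain the candidate if binding is specific and follows concentration. Discard it if the verified monomer is also negative, but withhold judgment if the level never halved. This approach has little precedent, and acid can unfold proteins, so include an unrelated analyte and an unrelated acid-treated surface.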